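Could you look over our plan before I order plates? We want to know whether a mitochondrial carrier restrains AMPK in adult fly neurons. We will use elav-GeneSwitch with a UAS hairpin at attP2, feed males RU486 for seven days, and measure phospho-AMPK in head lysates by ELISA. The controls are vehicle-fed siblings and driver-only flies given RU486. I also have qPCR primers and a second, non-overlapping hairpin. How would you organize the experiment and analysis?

The most important addition is a group in which GeneSwitch drives a hairpin with no fly target. Neuronal hairpin expression can by itself push head phospho-AMPK to around two or three times baseline. Feeding RU486 starts both hairpin expression and carrier depletion, and your present controls cannot separate them. Your qPCR will verify knockdown and your second hairpin will address sequence-specific off-targets, but both could look convincing while the rise was nonspecific.

1. Cross the driver to a GFP or luciferase hairpin at attP2, matching vector, hairpin type and background. An empty attP2 site will not serve, because it makes no hairpin.
2. Also drive two or three hairpins against genes with no expected AMPK connection. These show how much lines vary, although each could have real effects of its own.
3. Keep driver-only flies and add undriven hairpin flies. Rear all genotypes together, and split each between RU486 and vehicle in independent vials.
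4. Put every group on each plate. Measure phospho-AMPK, total AMPK and total protein, and normalize all samples alike.
5. Among RU486-fed flies, divide the non-targeting signal by the driver-only signal to estimate the artifact.
6. Again among RU486-fed flies, divide the carrier knockdown signal by the non-targeting signal. This is your main result, so test it directly and give its confidence interval.
7. If the knockdown clearly exceeds the control hairpins, confirm it with a mutant or tissue-specific CRISPR. An RNAi-resistant rescue also works, provided the hairpin stays expressed and UAS copy number is matched.

A value within the control hairpins' range would give no support for a specific role, though it would not rule one out. The evidence for this artifact is narrow, rests on tubulin-normalized blots, and leaves the mechanism unsettled. Its size could differ with GeneSwitch or a phospho-to-total ELISA ratio, which is why you measure it in step 5.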